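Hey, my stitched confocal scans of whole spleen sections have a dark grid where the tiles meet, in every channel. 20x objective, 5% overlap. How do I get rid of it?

That is almost certainly vignetting: each tile is dimmer at its edges, and 5% overlap leaves too little room for blending to hide it. Flat-field correction will probably rescue your existing scans, provided you kept the individual tiles.

1. Confirm it by imaging a uniform fluorescent slide or dye solution with the same objective, zoom and pinhole. Dim edges mean vignetting. If the falloff is strongly lopsided, ask your facility to check the alignment.

2. Correct the raw tiles separately for each channel. Average 10 to 20 fields of that uniform sample, subtract the dark offset from both the reference and your tiles, then divide each tile by the reference normalized to a mean of one. Your software's shading correction may do this for you. Without a reference, use the BaSiC plugin in Fiji to estimate shading from the tiles, leaving out mostly empty ones.

3. Restitch with linear blending and computed overlap, for example in Fiji's Grid/Collection stitching. Use the same tile positions for all channels.

4. For new scans, use 10 to 15% overlap and raise the zoom to about 1.3 to 1.5, which crops off the dimmest part of the field. This adds tiles, so try a 3 by 3 patch of fairly uniform red pulp before committing to a whole section.

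If the uniform slide looks flat, take a single image centered on an old seam. A dark stripe in that image means the overlaps were bleached by repeated scanning, so lower the laser power and use an antifade mountant. If the tissue looks even but the mosaic has sharp black lines, the tiles are being placed with gaps, so check the pixel size, scan rotation and stage calibration.

Avoid removing the grid with a Fourier filter if you plan to measure intensities, since it also alters real signal.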